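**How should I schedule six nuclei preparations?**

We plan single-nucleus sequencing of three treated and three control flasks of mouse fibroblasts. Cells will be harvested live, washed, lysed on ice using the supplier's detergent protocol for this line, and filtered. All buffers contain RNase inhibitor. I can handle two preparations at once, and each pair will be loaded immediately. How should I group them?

**Best answer**

The usual worry is RNA decaying in a queue, but immediate loading takes care of that.

A standard dose of something destructive does invite the question of overshoot, as when heavy ultraviolet exposure yields fewer bacterial mutants, probably by killing them. For nuclei, that trouble arises when release is complete before the reagent acts. Frozen shrimp hepatopancreas is such a case: thawing frees its nuclei, and Tween probably just damages them.

Your cells arrive alive, however, with intact plasma membranes, so the detergent has its normal job to do. Use it as directed. Run three rounds, each with one treated and one control flask, keep the lysis time identical, and include round as a blocking factor in your analysis.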